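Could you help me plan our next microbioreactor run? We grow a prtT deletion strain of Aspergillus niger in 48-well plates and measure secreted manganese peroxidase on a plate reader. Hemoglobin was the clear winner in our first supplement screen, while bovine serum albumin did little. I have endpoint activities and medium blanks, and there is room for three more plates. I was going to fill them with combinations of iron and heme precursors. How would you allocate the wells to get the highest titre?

Hemoglobin is about 96% protein by mass, and protein without any heme can give the same boost, even in a prtT deletion strain. Albumin reproduces little of that effect, so your screen has not yet shown a heme shortage. I would give the wells to other proteins first.

1. Make 50 g/L stocks of soy protein and skim milk, and autoclave them for 15 minutes. Filtered soy works less well. Do filter the hemoglobin, since autoclaving it can cost over half the titre.
2. Run all three at 2.5, 5 and 7.5 g/L. Your leading candidates are soy at 5 and milk at 7.5 g/L.
3. Add unsupplemented wells, fresh hemin wells and soy plus hemin wells. Put 5 g/L casamino acids everywhere to help separate protein effects from nutrition.
4. Place every treatment on each plate in random positions, with uninoculated blanks. Start near 25 °C and pH 4.5. Tune shaking separately, because the 200 rpm used for flasks will not transfer directly.
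5. Assay daily for four days, as an endpoint can miss an early peak in the controls.
6. At each matched day and dose, use blank-corrected activities to calculate (soy or milk − unsupplemented)/(hemoglobin − unsupplemented).

If that fraction approaches or exceeds one, you can reach hemoglobin's titre without added heme. Keep the better protein in the medium and direct further work toward proteolysis and secretion. Return to your precursor plan only if hemin helps, either alone or with soy.

The protein may divert remaining proteases, but this is unproven. You can test it by following enzyme survival in cell-free spent medium with and without protein or inhibitors.

Findings differ between labs, so verify the winner in your production vessel. Check purification too, because both soy and milk make it harder.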